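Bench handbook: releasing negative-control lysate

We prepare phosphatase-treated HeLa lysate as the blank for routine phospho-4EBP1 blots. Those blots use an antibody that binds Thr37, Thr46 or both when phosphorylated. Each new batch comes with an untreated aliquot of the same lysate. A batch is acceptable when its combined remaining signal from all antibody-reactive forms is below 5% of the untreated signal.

1. Use an ordinary Western. Separating forms by mass matters when opposing changes in single and double phosphorylation could hide a response. Here the specification concerns their combined signal, which the band supplies directly.
2. Run the batch beside untreated lysate and dilutions extending below 5%, so that the cutoff is measurable.
3. Probe with the routine antibody and normalise to total 4EBP1, so that protein loss cannot pass for dephosphorylation.
4. Release batches below the cutoff. Treat the others again, since any reactive form spoils the blank.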